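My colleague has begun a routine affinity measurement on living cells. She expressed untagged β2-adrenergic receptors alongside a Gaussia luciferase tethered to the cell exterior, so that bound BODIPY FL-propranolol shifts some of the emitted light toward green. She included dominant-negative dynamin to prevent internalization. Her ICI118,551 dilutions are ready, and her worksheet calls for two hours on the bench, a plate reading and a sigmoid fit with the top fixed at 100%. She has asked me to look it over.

Blocking endocytosis and leaving the plate on the bench is common practice, but it controls receptor traffic in only one direction. Receptors can still reach the surface, and this bystander BRET signal reflects their density as well as their occupancy. At room temperature, low concentrations of ICI118,551 push the signal above the tracer-only level before displacement sets in. Her fixed plateau would conceal that hump and yield an unreliable IC50.

My main correction is to move the two-hour incubation onto ice, which restores a normal curve. I would revise the worksheet as follows.

1. Use cells transfected with receptor, luciferase and mutant dynamin plasmids at about 20:1:5. Poor receptor expression may leave nothing to detect.
2. Combine them with 300 nM tracer and the dilutions in HEPES-buffered saline. Reserve wells for tracer alone, no tracer and saturating competitor.
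3. Leave the plate on ice for 2 hours.
4. Add native coelenterazine to 5 µM without washing, and read before the plate warms. The reader itself can be at 27 °C.
5. Divide 530 nm emission by 480 nm emission, subtract the no-tracer ratio and express the result relative to tracer alone. The full window is only about 0.01–0.03 BRET units.
6. Look for reproducible values above 100% at the dilute end, and keep them in view. Fit a one-site model only if the decline is monotonic.
7. Calculate Ki = IC50/(1 + [tracer]/Kd), with Kd also determined on ice.
8. Confirm that a longer incubation gives the same IC50, and state the temperature, since cold slows binding and can alter affinity.

She should not claim that the drug sends receptors to the surface, because that explanation is untested. Matched cold and room-temperature plates will show how large the rise is in her cells. If it survives chilling, she should check for optical interference in cells without transfected receptor.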